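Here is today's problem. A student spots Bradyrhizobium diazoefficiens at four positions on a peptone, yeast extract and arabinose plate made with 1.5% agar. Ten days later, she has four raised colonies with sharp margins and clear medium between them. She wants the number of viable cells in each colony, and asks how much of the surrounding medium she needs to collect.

Cut out each colony with a narrow rim of agar, and count that. There is no need to collect the medium farther out.

When would this advice be wrong? In soft agar, around 0.35%, this species swims through the gel. Some cells appear to move ahead of visible growth, and the haze can conceal them. There you should expect roughly 10⁷ CFU/ml at 4 mm outside the edge and 10⁸ between colonies, and assuming a steep decline can leave your outer estimate 100-fold short.

But look at her recipe. At 1.5% agar, the mesh is too tight to swim through. Her cells have piled up on the surface, and the sharp margin is a sound guide to where they stop.

So she suspends each excised colony thoroughly in a known total volume, makes tenfold dilutions, and plates triplicate 20 µl drops. After about five days, she divides the mean count by the product of 0.02 ml and the dilution. Multiplying by the suspension volume in millilitres gives her CFU per colony.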